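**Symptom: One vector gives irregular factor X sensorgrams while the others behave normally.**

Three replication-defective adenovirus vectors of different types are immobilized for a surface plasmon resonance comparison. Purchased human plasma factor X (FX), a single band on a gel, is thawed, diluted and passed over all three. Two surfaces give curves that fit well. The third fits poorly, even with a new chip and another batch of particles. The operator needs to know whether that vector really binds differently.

**Possible cause.** Even highly purified plasma FX can contain active factor Xa, and only some adenovirus types are sensitive to it in this assay. Two well-behaved surfaces therefore do not clear the stock. Gels can overlook trace protease, and size exclusion barely resolves it from FX. The interference is a practical observation of unknown size and direction, and capsid cleavage is an unproven explanation.

**Remedy.** Inactivate Xa in the FX used for all three vectors.

1. Bring thawed FX to 125 µM GGACK and hold it on ice for 30 minutes. This permanently blocks the protease active site without blocking the hexon-binding Gla domain.
2. Remove excess inhibitor by dialysis at 4°C against 10 mM HEPES, 150 mM NaCl, 1 mM CaCl₂ and 0.5 mM MgCl₂, pH 7.4. Dialyze the vectors separately against the same formulation.
3. Verify inactivation with a chromogenic Xa substrate. Quantify FX at 280 nm, where 1 mg/mL (17 µM) reads about 1.16 over 1 cm.
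4. Supplement fresh dialysis buffer with 0.1% bovine serum albumin and 0.05% polysorbate 20 for running and dilution.
5. Load new surfaces, since any proteolytic damage is permanent. Aim low within roughly 300–5,000 response units.
6. Use a pilot to bracket each KD, which may be subnanomolar. Inject four or more concentrations, one twice, at 50 µL/min, lengthening one dissociation for tight binders.
7. Strip bound FX for two minutes with running buffer containing 3 mM EDTA in place of the divalent cations. Allow one minute for re-equilibration.
8. Subtract references and blanks, apply a global 1:1 fit, and report KD = koff/kon only for acceptable fits.

**Follow-up.** Test the diagnosis by running inhibited and mock-treated FX over separate, unused surfaces of each vector. If irregularities remain, check aggregation and mass transport. Do not ascribe a surviving difference to hexon without hexon-specific controls.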